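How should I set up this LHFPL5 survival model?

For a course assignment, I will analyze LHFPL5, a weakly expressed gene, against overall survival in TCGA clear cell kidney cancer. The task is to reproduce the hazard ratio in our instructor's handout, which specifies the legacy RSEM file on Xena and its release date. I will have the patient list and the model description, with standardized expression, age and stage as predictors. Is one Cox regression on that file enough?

Yes, one model on that file is right.

The choice of expression source matters when you want to claim that a gene itself is associated with survival. For LHFPL5 in TCGA clear cell kidney cancer and lung adenocarcinoma, GDC STAR and legacy RSEM rank patients quite differently. A biological claim would therefore call for naming a primary source in advance and reporting identical models on both.

Your task, though, is to recover a particular estimate from a named pipeline and release. The source is part of the definition of that number, and a fit to STAR values could not tell you whether you had reproduced it. Go ahead in the ordinary way.

1. Download the specified RSEM release and the clinical table used in the handout. Record the file names and versions.
2. Check the units. These Xena values are already log2(normalized count + 1), so do not take another logarithm.
3. Select the listed patients and the stated sample type, and confirm that the merge leaves one row per patient.
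4. Define survival time and censoring as the handout does. Compare your numbers of patients and deaths with any it gives.
5. Standardize expression as described, normally by subtracting the mean and dividing by the standard deviation within the analyzed patients.
6. Fit the Cox model with the same coding of age and stage, the same stratification if any, and the same handling of tied times.
7. Compare your hazard ratio and 95% confidence interval with the target, allowing for rounding.

If the numbers do not match, look at patient selection, the clinical file version, stage coding and expression scaling. Once they match, submit the single estimate with your code, and state that it reproduces the handout's result for that pipeline and release.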